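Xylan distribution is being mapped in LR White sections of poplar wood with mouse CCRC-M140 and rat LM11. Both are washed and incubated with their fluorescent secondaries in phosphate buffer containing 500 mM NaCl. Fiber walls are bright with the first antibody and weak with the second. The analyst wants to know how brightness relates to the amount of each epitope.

Use 100 mM NaCl for LM11's washes and secondary dilution, keeping 500 mM for CCRC-M140. To see why, approximate the background-corrected brightness:

Signal ∝ accessible epitope × fraction retaining primary × detection efficiency.

High salt probably lowers the middle term for LM antibodies. Scarce epitope lowers the first and a poor secondary lowers the last, so all three look alike. CCRC-M140 has its own terms and cannot distinguish them.

Changing only salt between adjacent sections isolates its contribution. Include positive and no-primary controls in both buffers. Specific recovery implicates salt, a necessary check because the evidence is informal and from Arabidopsis.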